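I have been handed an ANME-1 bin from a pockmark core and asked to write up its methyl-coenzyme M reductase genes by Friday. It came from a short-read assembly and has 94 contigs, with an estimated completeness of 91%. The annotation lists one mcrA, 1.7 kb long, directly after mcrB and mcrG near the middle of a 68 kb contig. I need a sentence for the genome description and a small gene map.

Is there reason to distrust this annotation? In ANME-1, a lone mcrA of about 1.4 kb can be a second, truncated copy between XerC/XerD-type integrases, while the operon copy survives as an uncalled scrap at a contig end. That would send me to the short gene's neighbors and the raw DNA after mcrG. But my mcrA is full length and sits with its partners, far from either end, so there is no interrupted operon to recover. I will draw the map as annotated and write, "One intact mcrBGA operon was recovered."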